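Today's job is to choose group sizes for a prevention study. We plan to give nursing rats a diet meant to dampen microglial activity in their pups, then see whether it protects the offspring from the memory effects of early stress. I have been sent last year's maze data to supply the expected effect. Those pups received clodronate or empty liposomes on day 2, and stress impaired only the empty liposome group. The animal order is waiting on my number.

The quick route is to put last year's vehicle-group deficit into a power calculation. But those pups were anesthetized and injected with particles that microglia take up, and ours will never be injected. If the deficit needed that additional challenge, the diet will have nothing to prevent. The clodronate rescue cannot reassure me, because depletion would remove the response to both insults.

Sample size scales with the inverse square of the effect. If stress alone gives half the deficit, I need about four times the animals. If it gives none, no number is enough.

This is only a hypothesis, so I will first look for the same deficit in uninjected rats of the same sex and testing age. Failing that, I will request stressed and normal litters with uninjected, saline, empty liposome and clodronate groups. I will compute stressed minus normal means by sex and treatment, and compare them with confidence intervals. Saline against uninjected shows what the procedure adds, and empty liposomes against saline shows what the particles add.

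If the controls agree and clodronate reduces the deficit, microglia remain a sensible target. I will size the order from the uninjected effect, counting litters as the units.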